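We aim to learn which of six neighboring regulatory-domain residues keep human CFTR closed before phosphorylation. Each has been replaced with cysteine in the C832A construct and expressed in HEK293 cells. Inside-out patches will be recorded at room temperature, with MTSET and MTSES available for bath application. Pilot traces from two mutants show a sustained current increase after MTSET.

The primary comparison will be each mutant against identically treated C832A. Comparing a patch only with its own baseline would produce false hits, because MTSET can double or triple parent current whether or not PKA has acted. Even a washout-resistant tripling is uninformative, whereas responsive sites can climb around ten- to twentyfold before PKA.

Patches will receive 1 mM ATP for at least three minutes, MTSET from 50 µM until saturation, an ATP-containing wash, and 75 nM PKA. Leak-subtracted current after MTSET will be divided by the initial ATP current to give F, and by the final PKA current to give A. We will report both and declare a hit only when F is significantly above the parent's. Hits will proceed to alanine and lysine substitution and to MTSET application after PKA.

MTSES will be excluded from the scan, because 50 µM causes deep, permanent inhibition of the background. Since findings vary among groups, whoever runs the recordings should first verify both reagents' effects on C832A.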